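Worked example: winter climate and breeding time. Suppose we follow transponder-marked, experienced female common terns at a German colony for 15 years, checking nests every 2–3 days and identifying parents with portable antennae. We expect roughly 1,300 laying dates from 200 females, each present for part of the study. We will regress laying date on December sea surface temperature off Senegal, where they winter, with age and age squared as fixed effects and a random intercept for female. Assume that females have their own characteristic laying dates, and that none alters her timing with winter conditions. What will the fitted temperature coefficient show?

The temperature coefficient in this model blends two comparisons: the same female across different winters, and different females that experienced different sets of winters. The first has a true slope of zero by assumption. The second could have a slope if, for example, inherently early females happened to enter the study during warmer years. A random intercept does not fully remove that association.

Its influence depends on how much weight the comparison between females receives. Each bird supplies about 6.5 dates, and December temperature fluctuates from year to year, so most temperature variation occurs within individual records. Consistent individual laying dates further reduce the weight given to differences between birds. If roughly a fifth of the temperature variance lies between females, and individual and residual variances are similar, that comparison receives only about 3% of the weight. Even a slope of five days per degree between females would then contribute only about 0.15 days per degree. Substantial bias would need both a dominant temperature trend and a marked change in the kinds of female present, and neither is indicated.

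A separate concern is that all females share just 15 winter temperatures. Local spring weather or food could move the whole colony's laying date and align with those temperatures by chance. With a yearly standard deviation of roughly two days and a temperature standard deviation of 0.7°C, chance slopes of about 0.7 days per degree would be ordinary. This favours neither sign, but the stated model would understate the uncertainty.

The fitted coefficient should therefore be near zero, apart from sampling error, and characteristic laying dates should appear mainly in the female variance. A random intercept for year should be added before interpreting its confidence interval. Centring temperature within each female can confirm that turnover contributes little.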